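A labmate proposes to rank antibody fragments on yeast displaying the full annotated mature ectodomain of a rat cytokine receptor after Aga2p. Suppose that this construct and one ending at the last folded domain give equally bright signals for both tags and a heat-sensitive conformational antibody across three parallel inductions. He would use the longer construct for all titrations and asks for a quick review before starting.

His plan is sound. Annotated ends cause trouble when they include harmful segments, as in human CD19 after Aga2p, where the signal peptide and hydrophobic membrane-proximal stretch suppress both tags and nearly wipe out conformational binding. His mature ectodomain has no native signal peptide, and on the stated supposition, shortening it improves neither display nor binding. The extra residues therefore cost nothing in this assay, and further redesign is unnecessary. He should keep the longer construct and titrate the fragments with his normal background controls.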